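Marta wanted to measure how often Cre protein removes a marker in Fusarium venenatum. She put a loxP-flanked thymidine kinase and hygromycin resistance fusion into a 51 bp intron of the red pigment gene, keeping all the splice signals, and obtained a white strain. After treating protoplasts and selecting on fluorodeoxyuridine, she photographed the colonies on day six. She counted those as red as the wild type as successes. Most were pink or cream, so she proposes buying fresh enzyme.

The enzyme should not be blamed yet, because this count assumes that excision restores full colour. Every excisant retains 34 bp of loxP plus any outer cloning sequence, which is a large addition to so small an intron. Such a remnant can delay and weaken pigmentation despite preserved splice signals. Poor splicing is a plausible but untested reason.

Marta should first genotype the pale colonies with two flanking primers and one cassette primer. A product of wild-type length plus the scar, with no cassette band, counts as clean excision whatever the colour.

For a reliable visual assay, she should rebuild with the insertion about 7 bp before a well-supported start codon. She should delete nothing, keep the scar minimal and ensure that it introduces no start codon. The full cassette can still block pigment there, while its remnant may barely matter.

Support for this placement is limited, and findings differ between labs. She should check it by plating equal inocula of several verified excisants, the parent and the wild type, then decide when and how to score.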